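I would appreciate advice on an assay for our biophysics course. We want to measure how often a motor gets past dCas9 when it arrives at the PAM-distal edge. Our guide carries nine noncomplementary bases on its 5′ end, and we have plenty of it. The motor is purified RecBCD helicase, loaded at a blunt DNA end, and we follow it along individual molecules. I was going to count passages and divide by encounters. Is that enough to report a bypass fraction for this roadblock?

Each trace records a motor moving along DNA until it reaches dCas9, where it stops, falls off or continues. Your proposed fraction summarizes those outcomes directly.

An unpaired 5′ extension becomes a particular concern when RNA polymerase approaches from the PAM-distal side. Polymerase rezips the dCas9 bubble and displaces the guide, and a loose tail probably helps the RNA start peeling away. Your motor is a helicase, which unzips DNA. That reasoning does not carry over, so it gives you no grounds to reorder the guide or adjust your counts.

Go ahead as planned. Confirm that dCas9 is present before each encounter, and count only motors that actually reach it. Decide beforehand how far beyond the target a motor must travel to count as passing. Keep ATP, temperature and observation time constant, and use molecules without a motor to check spontaneous dCas9 loss. Divide passages by encounters, give a binomial confidence interval, and repeat across chambers. Report the result for this helicase, guide and orientation.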